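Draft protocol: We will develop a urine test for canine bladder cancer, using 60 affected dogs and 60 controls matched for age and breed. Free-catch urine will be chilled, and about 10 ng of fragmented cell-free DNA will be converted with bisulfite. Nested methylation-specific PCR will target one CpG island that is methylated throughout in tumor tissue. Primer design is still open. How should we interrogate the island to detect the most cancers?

Comments: Reviewers will ask about age-related methylation, but your matched controls address that.

The harder step is moving from a plentiful source to a sparse one. A property can be uniform in the source while the few molecules recovered represent it unevenly. Tests that need different molecules then miss different samples.

Here, uniform methylation in tissue makes any one amplicon look sufficient. In urine, though, distant regions lie on different fragments, and the converted strands are separate templates. One amplicon could understate the marker's value and lead you to abandon it.

In scarce human urine DNA, assays on different regions and strands often detect substantially different patients, even after a prostate exam, probably owing to sampling. Whether dogs behave likewise needs checking, particularly as tumors that shed abundant DNA should give more overlap.

1. Design two short amplicons in separate parts of the island, on opposite strands, and run both on every dog. Score one positive if either amplifies.
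2. From their counts a and b in affected dogs, calculate U = a + b − ab/60. With M as the larger count, forecast M + 0.7(U − M). The 0.7 is a tentative human value.
3. Repeat for controls, expecting false positives to build up as well.
4. From the observed combined count C, estimate your own factor as (C − M)/(U − M), bootstrapping dogs for an interval.
5. Retain both assays if the added cancers outweigh the added false positives.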